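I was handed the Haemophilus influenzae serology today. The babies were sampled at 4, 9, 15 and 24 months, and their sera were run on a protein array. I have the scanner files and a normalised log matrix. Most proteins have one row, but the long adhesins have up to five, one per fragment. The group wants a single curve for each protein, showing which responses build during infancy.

My instinct is to keep the largest value, so that silent fragments cannot dilute a local response. But the question is about change. What if one adhesin fragment is already as bright as it can get at four months? I would draw a horizontal line however much the others rose beneath it. Could I catch that by seeing whether the winner changes? No, it would win at every age.

So I need to know whether the fragments travel together. I'll take each baby's four timepoints and get a Pearson correlation for every fragment pair in a protein. Those will be noisy, so I'll average across pairs and babies. Near-background proteins give me a yardstick, and any bright protein that fails to beat them goes on my shortlist.

Then I'll plot fragments by age, shortlist first. One unsaturated responder among silent fragments could also correlate poorly, and there I'd keep the maximum. What worries me is a high, flat line over moving ones. The scanner files should show whether it is near the detection ceiling, although it could also be a biological plateau.

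Should I drop such a fragment? Brightness alone is no reason, and I could be throwing out the strongest real response. I'll ask whether we can run unrelated human monoclonals. If they don't bind, nonspecific capture is less likely.

Wherever I find masking, I'll use the arithmetic mean of all the log signals, bright fragment included, with the same rows at each age. Single-row proteins stay as they are. If four of five fragments rise by d under a fixed leader, I get 0.8d where the maximum gives zero.

If only one rises, though, I get just 0.2d. I'll therefore put mean, maximum and fragment curves side by side, and report the leader and the remainder separately where needed. The precedent for all this is slim, and many of our proteins may have parallel fragments, making either score fine.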